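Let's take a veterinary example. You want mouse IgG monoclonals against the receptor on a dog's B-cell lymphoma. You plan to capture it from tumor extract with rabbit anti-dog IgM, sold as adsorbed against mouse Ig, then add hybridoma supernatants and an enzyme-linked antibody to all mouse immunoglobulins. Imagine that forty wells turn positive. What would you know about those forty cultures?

You would have forty candidates, some of which might merely be making IgM. In screens of human B-cell lysate captured with goat anti-human IgM, mouse IgM secretors score across the board, even after the serum is adsorbed on mouse Ig. With your rabbit serum and dog antigen, that is a risk to check.

So take irrelevant mouse IgM and IgG, dilute them to supernatant levels, and run the whole assay with and without extract. Notice that the IgG alone could never expose this problem. If both stay at background, continue with ordinary confirmation of your hits.

If the IgM gives a signal, add a protein G-HRP assay. Use F(ab')2 capture, because protein G binds intact rabbit IgG, just as it does goat. You will lose all mouse IgM signals, true binders among them. Keep the original assay running, since it detects the various mouse subclasses better, and isotype before you throw anything away. Then retest without extract, and put your effort into specificity tests on the extract-dependent IgG clones.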